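Can a good silencing RNA get a bad mark? It can, if you test it on a fluorescent reporter carrying a long target insert. Sites far from the fluorescent gene tend to leave more glow, possibly because translation carries on after the cut. The mark reflects reporter layout as well as potency, and any score with a hidden contributor can mislead like that.

Now come into the cell culture room.

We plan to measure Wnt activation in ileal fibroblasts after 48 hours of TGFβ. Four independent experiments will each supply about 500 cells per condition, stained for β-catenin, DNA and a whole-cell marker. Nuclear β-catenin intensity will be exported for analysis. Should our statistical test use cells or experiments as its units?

Experiments, but look at the number going into that test. It has a hidden contributor too. Where the reporter had insert length, we have the amount of β-catenin in the entire cell. Raise that, and an impeccable test will endorse activation that may not exist.

TGFβ can do exactly this to fibroblasts, increasing even dephosphorylated β-catenin without inducing Wnt transcription. The literature is divided, so find out for your line. Use that whole-cell marker to define cytoplasm, subtract secondary-only backgrounds, and take nucleus over cytoplasm, cell by cell. Include APC knockdown to prove that the ratio can rise. Then summarise each experiment, test the four treatment–vehicle pairs, show both compartment intensities, and see whether AXIN2 agrees.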